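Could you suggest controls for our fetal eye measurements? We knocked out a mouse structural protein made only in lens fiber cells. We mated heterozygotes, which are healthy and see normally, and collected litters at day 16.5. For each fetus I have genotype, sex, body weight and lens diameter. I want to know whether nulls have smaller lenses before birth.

The standard comparison is nulls against wild-type littermates, and its weakness is that anything affecting the whole litter cancels out. That matters when a gene controls hormone exposure in the uterus or placenta, where even wild-type siblings can be delayed and separate wild-type matings are needed. Your protein is confined to the lens, so it has no plausible route to altering the pregnancy.

Use the littermates you have. Measure blind, model lens diameter on genotype and sex with litter as a random effect, and report the null minus wild-type difference with its confidence interval.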